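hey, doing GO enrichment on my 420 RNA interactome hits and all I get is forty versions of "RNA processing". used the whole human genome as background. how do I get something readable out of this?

Change the background first, then collapse the redundant terms. Against the whole genome, you're partly measuring which proteins are abundant enough to detect. Use the proteins identified in a total proteome of the same cells, making sure all 420 hits are included. Failing that, use a published proteome of that line or its expressed genes (say, TPM above 1).

Rerun with clusterProfiler's enrichGO, passing that list as the universe, with an FDR of 0.05 and term sizes of about 10 to 500 genes. Do each ontology separately, then apply simplify() at a similarity cutoff of 0.7, dropping to 0.5 if it's still repetitive. If you'd rather skip R, use g:Profiler with a custom background and paste the terms and adjusted p-values into REVIGO.

RNA processing will still come top, as it should for an interactome. To see what's beyond it, split your hits into known RNA binders and the rest, and test the rest against a background with the known binders also removed. That's where metabolic enzymes or cytoskeletal proteins may show up. InterPro domains and Reactome pathways are often easier to interpret, too.

For the figure, plot 10 to 15 representative terms by fold enrichment, with dot size for protein count and colour for FDR. Check the proteins behind each, since ribosomal proteins alone can drive several apparently unrelated terms.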